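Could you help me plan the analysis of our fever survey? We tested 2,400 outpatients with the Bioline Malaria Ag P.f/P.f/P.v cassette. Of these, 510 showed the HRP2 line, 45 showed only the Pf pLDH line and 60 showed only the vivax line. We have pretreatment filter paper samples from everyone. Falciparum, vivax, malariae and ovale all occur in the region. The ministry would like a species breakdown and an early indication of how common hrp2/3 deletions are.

The decision that matters most concerns those 45 patients. Despite its label, the Pf pLDH line (T2) appears to react with most malariae and ovale infections, leaving the other test lines blank. Calling all 45 falciparum would suggest that about 8% of your falciparum is HRP2-negative, when many could be other species.

First, enter them as "malaria positive, species unresolved", with no provisional falciparum label. That gives 615 positives: 510 falciparum, 60 vivax and 45 unresolved. Coinfections remain possible.

Next, run PCR for all four species on the unresolved samples. Send only confirmed falciparum for deletion testing, and give the ministry no deletion figure before then. Make sure all 45 received prompt treatment covering falciparum under national guidelines, and recall those with ovale to consider relapse prevention.

If the report cannot wait, present falciparum positivity as both 510/2,400 and 555/2,400, explaining the difference.

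Finally, reports of this cross-reaction vary between laboratories. Include samples with other line patterns in your PCR run, and calculate T2 specificity separately against each non-falciparum species.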